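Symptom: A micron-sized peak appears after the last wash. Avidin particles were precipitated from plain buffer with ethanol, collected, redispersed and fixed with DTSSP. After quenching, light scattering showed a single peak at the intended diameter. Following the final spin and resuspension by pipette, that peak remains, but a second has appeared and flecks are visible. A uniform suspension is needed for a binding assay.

Most people would sonicate the sample first, and that is the right remedy. DTSSP can enlarge particles when it is present during ethanol addition, but this batch received it afterward and was still the correct size once fixed. The likely fault is an incompletely dispersed pellet.

Sonicate on ice in short pulses, then measure again in the same buffer. Repeat until the distribution stops changing. If flecks persist, remove them with a brief, slow spin and check protein recovery. Leave the crosslinking step as it is.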